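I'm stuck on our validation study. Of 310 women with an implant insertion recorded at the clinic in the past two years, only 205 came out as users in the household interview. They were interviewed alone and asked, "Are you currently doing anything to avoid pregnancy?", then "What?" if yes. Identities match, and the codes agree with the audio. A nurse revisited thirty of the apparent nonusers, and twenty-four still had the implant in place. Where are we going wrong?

The likeliest problem is relying on your opening question alone, which can miss many implant users. A woman whose implant went in a year ago may not think of herself as "currently doing anything", and her no means she is never asked about it. Ask everyone, "Do you have an implant in your arm now?", using the local name and a picture. Prompt for the other methods too, including injectables, even if she has already named one, and record spontaneous and prompted answers separately. Prompting doesn't recover users everywhere, so test it with the revisits below.

If the thirty were representative, about 84 of your 105 apparent nonusers still have implants. Taking the 205 as correct, the interview finds roughly 71% of users. Removals explain only about a fifth of the gap.

Two other causes are worth checking. Women who are postpartum or not having sex may not see the implant as avoiding pregnancy right now, which the direct question also fixes. Others may be concealing use even when alone, and may tell only a nurse.

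To separate these, have ordinary interviewers revisit the remaining 75, asking the original question and then the direct one, followed by a consented arm check by a nurse blind to the answers. Recovery with the prompt points to wording, though growing trust could contribute, while continued denial suggests concealment, for which I'd try self-completion or interviews away from home. Check some reported users as well, and keep clinic records from the interviewers.

Ask a few of the twenty-four what they took the question to mean before you finalise the wording.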